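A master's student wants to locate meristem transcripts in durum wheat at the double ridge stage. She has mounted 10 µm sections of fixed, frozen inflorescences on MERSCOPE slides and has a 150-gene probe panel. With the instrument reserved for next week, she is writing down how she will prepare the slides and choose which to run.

**What would most people try first, and why does it fail?** They would await transparency. Usable wheat may never get there, probably because cell walls resist clearing.

**When should digestion end?** She should stop proteinase K after one day at 47 °C, then hold in enzyme-free clearing buffer at 37 °C for one to four days.

**What shows readiness?** Autofluorescence has fallen and DAPI-stained nuclei stand out. She should compare matched images before and after a 3–8 hour photobleach preceding hybridization, then recheck before run-day staining, bleaching another 3 hours if needed.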